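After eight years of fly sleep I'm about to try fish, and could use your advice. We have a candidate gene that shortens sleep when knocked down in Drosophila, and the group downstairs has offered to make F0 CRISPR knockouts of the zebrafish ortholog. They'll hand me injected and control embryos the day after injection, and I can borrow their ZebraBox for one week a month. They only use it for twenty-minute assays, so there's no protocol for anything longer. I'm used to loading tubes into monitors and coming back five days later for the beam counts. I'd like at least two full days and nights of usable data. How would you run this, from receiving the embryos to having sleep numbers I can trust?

I'd load at 4 days post-fertilization (dpf) and record until the morning of 7 dpf, discarding the first evening and night. That leaves two full days and nights. Check that your animal approval covers those ages.

Raise about 50 embryos per dish in E3 at 28 °C on a 14:10 light cycle, removing dead ones daily. Ask for three guides against the gene and siblings injected with scrambled guides, since injection itself can affect behavior. Load normal larvae with inflated swim bladders, one per square well of a 96-well plate filled to the rim (about 650 µL), alternating groups by column. They need no food.

Dry the rims and seal with optical qPCR film, then leave the plate alone as you would fly tubes. Larvae tolerate sealing at these ages, and it avoids the salt swings and disturbance of refilling. Load spares, since bubbles will spoil tracking in some wells. If you need wells open for drugs, top up each morning with prewarmed deionized water, log the time and exclude the following hour. Beforehand, run a water-filled plate for 24 hours to check temperature control, light switching and disk space, and disable computer sleep and updates.

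Use quantization mode with one-minute bins, setting the threshold just above empty-well noise with the film on and checking it against video in light and darkness. Sleep is at least one minute of inactivity, rather than your five. Report day and night sleep, bout length and waking activity, which separates short sleep from hyperactivity. The FramebyFrame R package does this from the raw frame export.

Finally, exclude sick larvae and wells with bubbles or leaks, confirm editing by sequencing a subset, and repeat across three clutches.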